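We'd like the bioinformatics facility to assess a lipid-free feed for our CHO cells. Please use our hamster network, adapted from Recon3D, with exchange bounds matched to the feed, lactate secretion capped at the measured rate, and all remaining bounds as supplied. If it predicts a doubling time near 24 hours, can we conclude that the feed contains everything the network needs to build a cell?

Your request controls the exchanges but leaves other ways into the network untouched. Reversible sinks can create metabolites inside a simulated cell, so growth may continue even when there is no route from the nutrients to some essential product. A believable growth rate doesn't reveal where the material came from.

For this feed, the danger is that membranes would be assembled from fat supplied by a sink. You would then declare the formulation sufficient on the strength of an ingredient it doesn't contain.

Recon3D 3.01 behaves this way. Its triglyceride sink masks the absence of any synthesis route for the generic acyl groups Rtotal, Rtotal2 and Rtotal3. We don't yet know whether your adaptation shares the gap, so neither growth with sinks open nor failure with them closed would settle your question.

We propose closing sinks and demands and testing production of real and generic acyl-CoAs separately. Should only the generic ones be blocked, we'll reversibly pool one each of cytosolic stearoyl-, palmitoyl-, oleoyl- and octadecadienoyl-CoA into four Rtotal-CoA, and allow conversion among the three forms. We'll check that all four donors can be made from the feed, and that no ATP or carbon arises with uptake shut, before rerunning your growth prediction.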